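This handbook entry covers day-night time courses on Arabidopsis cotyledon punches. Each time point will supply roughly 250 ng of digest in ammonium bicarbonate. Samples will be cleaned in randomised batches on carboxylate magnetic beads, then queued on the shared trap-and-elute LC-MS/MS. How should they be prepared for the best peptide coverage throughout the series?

1. Mix equal parts polyethylene glycol (PEG) 200, 400, 600, 3000, 4000 and 8000 into one 2% aqueous stock, so that batches match.
2. Add it before the beads, to 0.01–0.1% in 15 µL. Plain clean-up loses identifications, while this exceeds even unprocessed digest. Avoid 1%, which cancels that advantage.
3. Pilot 0, 0.01 and 0.1% against unprocessed digest, with one vial additive throughout, to confirm more identifications and signal with normal peaks.
4. Give every time point the lowest fully effective dose, because some PEG survives washing.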